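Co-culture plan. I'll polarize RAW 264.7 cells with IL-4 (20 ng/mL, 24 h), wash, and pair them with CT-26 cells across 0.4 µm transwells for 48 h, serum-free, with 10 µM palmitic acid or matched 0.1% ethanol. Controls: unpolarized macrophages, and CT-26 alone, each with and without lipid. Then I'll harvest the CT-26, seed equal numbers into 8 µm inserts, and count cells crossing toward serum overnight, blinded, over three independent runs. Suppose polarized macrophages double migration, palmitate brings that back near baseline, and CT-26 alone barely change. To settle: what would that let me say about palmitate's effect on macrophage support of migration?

My first thought is that familiar palmitate doses come from albumin-containing media, where nearly all the lipid is bound. Here there is no carrier, so 10 µM initially gives a much higher unbound exposure than the number suggests, and some will aggregate or stick to plastic. Could it simply kill serum-starved macrophages? To erase the doubling that way, it would probably have to disable most of them. But the supply is only 10 nmol per mL, and uptake and adsorption will deplete it, with no albumin reservoir to replenish it. I would expect some stress, with wholesale killing less likely. CT-26 alone cannot report on macrophage health, so I would count viable macrophages at 48 hours before interpreting the mechanism.

Next I ask which cell the lipid acts on, since it reaches both compartments. A general impairment of CT-26 movement would have to roughly halve migration, and the nearly unchanged CT-26-only control argues against that. Reseeding equal viable numbers also removes most of the effect of differing growth during co-culture. That control does leave open whether palmitate makes CT-26 less responsive to macrophage signals, which limits the mechanism I can name but leaves the functional result intact.

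I could therefore say that, under these serum-free conditions, a nominal 10 µM palmitate largely abolishes the increase in CT-26 migration conferred by IL-4-polarized RAW 264.7 cells through non-contact co-culture, with little effect on basal migration. The unpolarized arms would tell me how specific that is to IL-4 treatment. I would not yet say that palmitate reverses M2 polarization or acts solely on macrophages. For that, I would treat macrophages alone, wash them, check viability and Arg1 or CD206, and test their conditioned medium on CT-26, alongside untreated conditioned medium with palmitate added afterward.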